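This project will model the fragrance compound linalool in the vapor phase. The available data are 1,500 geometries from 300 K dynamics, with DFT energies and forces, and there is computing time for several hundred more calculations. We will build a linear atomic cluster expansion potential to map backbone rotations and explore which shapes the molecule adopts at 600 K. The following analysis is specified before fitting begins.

The customary first attempt would center the energies and select the model with the lowest test error. We will not do this, because interaction terms vanish between distant atoms, and centering would make atomized linalool as stable as the molecule. Such fits score slightly better near the data, yet can predict falling energy across an unsampled barrier with every bond intact. Steps 1 to 3 therefore take priority.

1. We will calculate isolated-atom energies E0(Z) for triplet carbon, doublet hydrogen and triplet oxygen, using the training DFT settings.
2. We will form E_bind = E_total − Σ_Z N_Z E0(Z), with N_Z the count of each element. Values should be several negative eV per atom and will remain uncentered.
3. We will hold the one-body terms at E0(Z), disable the intercept, and fit energies and forces jointly. Software that subtracts references internally will receive raw energies.
4. The many-body basis will have an inner cutoff to suppress short-range oscillations, and a low-degree pair basis will supply repulsion.
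5. We will minimize ‖Ψc − t‖² + λ‖Γc‖², with weighted design matrix Ψ, coefficients c and weighted targets t. The diagonal matrix Γ will approximate each function's pth derivative by Σ(n^p + l^p) over its radial and angular indices.
6. We will select λ and p from validation errors and DFT torsion and stretch scans reaching beyond the training range, accepting somewhat worse forces to eliminate false dips.
7. We will evaluate fresh scans, run the potential at 600 K, and recompute snapshots with DFT.

Force errors may be a few times larger at 600 K. If they are unacceptable, we will add hotter training frames, expecting only partial improvement. Support for the atomic reference is limited, and its benefit in hot dynamics is inferred, so step 7 will decide acceptance. We will not report dissociation energies without training on fragments.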